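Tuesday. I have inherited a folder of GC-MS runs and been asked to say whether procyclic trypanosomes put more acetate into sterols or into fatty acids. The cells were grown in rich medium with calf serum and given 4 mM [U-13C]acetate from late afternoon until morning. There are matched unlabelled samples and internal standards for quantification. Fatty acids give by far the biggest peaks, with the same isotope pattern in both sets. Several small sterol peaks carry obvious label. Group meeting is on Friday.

My first guess was that the biggest pool would take the most acetate and label best. My second was that it takes none. Neither follows. Serum can fill that pool, and enrichment is only a fraction of its carbon. With five to ten times more fatty acid than sterol, equal inputs would leave five to ten times less excess, easily lost against a background of about 1.5%.

I will first get pool carbon from the internal standards and divide an independent estimate of tracer carbon by it. I cannot derive that estimate from the flat peaks without arguing in a circle. If the predicted excess is near the scatter of the unlabelled samples, I need 14C, which has almost no natural background.

For that, I will keep about 10^8 cells for 16 hours in 5 ml containing 4 mM acetate and 10 µCi of [1-14C]acetate. Glucose, threonine and leucine must stay constant, since other acetyl-CoA sources can shift the split. After extraction, the lipids get an hour at 80°C in methanol and sulfuric acid (40:1). Then I will separate methyl esters and sterols on a thin-layer plate and quantify their radioactivity.

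The medium should give about 1,110 dpm per nmol of acetate, which I will verify by counting an aliquot. Band dpm divided by that figure, by 16 and by cell number in units of 10^8 gives my rate. It covers retained label only, leaving out other precursors and lost carbon.

Parallel 13C flasks will show which sterols are made. I will plot each separately, expecting label in endogenous species and none in cholesterol. For fatty acids, I will convert the detection limit into an upper bound and set it beside the radioactive rate.

I expect roughly similar incorporation, although that expectation rests on one strain and dilution remains unproven. Delipidated serum or longer labelling could help test it. On Friday I will say "below detection" and leave the ranking open.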